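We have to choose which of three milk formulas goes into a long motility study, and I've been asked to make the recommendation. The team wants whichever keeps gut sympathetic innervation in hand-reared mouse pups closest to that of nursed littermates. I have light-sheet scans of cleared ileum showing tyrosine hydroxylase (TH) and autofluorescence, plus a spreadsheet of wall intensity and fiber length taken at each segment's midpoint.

The ranking is only as good as those midpoint regions. If one formula's samples shed more outer muscle during handling, they also shed myenteric plexus, which lowers fiber length and probably mean intensity. Such gut can appear whole in the dish and nearly whole in a micrograph. We could reject a good formula over dissection damage.

Before ranking anything, I'll blind myself and reconstruct each segment's surfaces in 3D from the two channels. I'll roll each model over to find where muscle ends and submucosa shows, verifying in slices. I'll accept only wall with unbroken myenteric and submucosal plexuses, including faintly stained wall, and drop samples lacking any.

A poor formula could also be flattered by bright bundles arriving from the mesentery, especially if the outlines were drawn with TH off. I'll prune those by following their route, take out lumen and mucosa, and recompute summed original TH over region volume. Fiber length comes from that same region.

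How much this will move the numbers is unknown. I'll compare against the spreadsheet and check tissue excluded per diet. If small trimming changes reorder the formulas, I won't name a winner.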